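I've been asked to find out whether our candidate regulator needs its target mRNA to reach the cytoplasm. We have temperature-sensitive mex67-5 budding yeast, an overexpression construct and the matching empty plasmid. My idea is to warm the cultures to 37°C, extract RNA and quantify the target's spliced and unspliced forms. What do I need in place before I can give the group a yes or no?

First I need a control with something left to repress. With RPL22B, stopping export drains the spliced message even without a regulator, so a real effect disappears. I could mistake that for a need for export. Not every lab gets the same result, so I'll measure our target in empty-plasmid cells on either side of the shift.

With room for a severalfold decrease, I'll carry on. With a band near background, I'll build mex67-5 rrp6Δ, because taking away that nuclear nuclease restores visible repression of RPL22B. Running both single mutants alongside, I'll need a stronger signal from the deletion and a weaker one when I add a known repressor.

I can't just leave the cultures warm all afternoon, since long heating lowers spliced RPL22B even in rrp6Δ alone. I'll try a two-hour time course and quantify the two RNA forms separately, as heat alters their ratio.

If either test fails, I'll shorten the shift. If both pass, I'll confirm retention by in situ hybridisation and compare regulator with control while spliced RNA is still plentiful.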